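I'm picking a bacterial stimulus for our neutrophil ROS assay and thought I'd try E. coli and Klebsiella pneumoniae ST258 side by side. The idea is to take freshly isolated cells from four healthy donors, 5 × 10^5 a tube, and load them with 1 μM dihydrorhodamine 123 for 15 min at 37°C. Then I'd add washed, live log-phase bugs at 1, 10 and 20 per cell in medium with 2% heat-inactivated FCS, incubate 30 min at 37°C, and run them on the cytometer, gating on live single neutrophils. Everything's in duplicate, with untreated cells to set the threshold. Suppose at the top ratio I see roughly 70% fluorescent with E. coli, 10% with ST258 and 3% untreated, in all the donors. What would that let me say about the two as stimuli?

My first thought is whether one reading at 30 minutes treats both organisms fairly, since an encapsulated Klebsiella might engage neutrophils more slowly. But oxidised rhodamine accumulates, so the reading reflects the whole half hour, and a burst normally starts within minutes of productive contact. Above background, I'm comparing 67 percentage points with 7. For timing to erase that gap, nearly all the Klebsiella response would have to begin after the incubation ended, despite twenty bacteria per cell being present throughout. Some later rise is possible, but a stimulus that slow would still be the weaker one for this assay.

Then I wonder whether the doses really match. Capsule and cell size can change the number of viable bacteria per unit of optical density, so that error needn't cancel between species. I'd expect roughly twofold at most, though, which is unlikely to explain this gap. The titration also gives me a check: if E. coli at 10 per cell beats ST258 at 20, a twofold mismatch cannot account for the ranking.

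The shared medium needn't affect them equally either. Heat-inactivated FCS provides essentially no complement opsonisation, and an encapsulated strain may depend on that more than E. coli does. Fresh human serum could narrow the difference considerably. That limits how far I'd generalise, but poor recognition in your medium is a real property of the stimulus you're choosing.

So I'd say that, under these conditions, this E. coli strain is a strong, consistent trigger of neutrophil ROS, while this ST258 isolate gives only a small response above background. I'd choose E. coli, at 20 per cell for a strong positive control, or at a lower ratio if you need room to detect enhancement. The result wouldn't tell me whether ST258 escapes recognition or actively suppresses the burst, but you don't need that distinction to make the choice.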